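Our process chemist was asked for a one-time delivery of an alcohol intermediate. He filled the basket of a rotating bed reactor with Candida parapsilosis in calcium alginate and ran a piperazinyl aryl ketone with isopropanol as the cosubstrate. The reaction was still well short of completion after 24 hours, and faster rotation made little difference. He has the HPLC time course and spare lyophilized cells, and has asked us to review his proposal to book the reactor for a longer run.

The proposal leaves out the variable most worth testing, which is the ion used to set the beads. Calcium is the customary choice, but with this yeast it can leave a slow ketone underconverted. Fresh zinc alginate may add tens of percentage points, even after a long cure and with an amine in the substrate, although a very poor substrate may remain poor.

Concern about killing the cells should not stop him. The yeast has a zinc-dependent carbonyl reductase that can recycle its own NADH using isopropanol. Zinc may support that enzyme or change the gel's permeability, and neither explanation has been tested. The practical drawback is that zinc beads lose most of their activity over about half a dozen uses, which does not affect a one-time delivery.

We recommend the following before he books the reactor.

1. Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C and let it cool.
2. Blend in 4 g lyophilized cells suspended in 20 mL water, and stir for one hour.
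3. Divide the slurry, dripping one portion into chilled 2% w/v zinc chloride and the other into chilled 2% w/v calcium chloride. Aim for 1.5–2 mm beads.
4. Leave both for 12 hours, then wash three times in 50 mM Tris at pH 7.5.
5. Shake each at 30 °C, using 0.3 g beads per mL of 25 mM Tris at pH 7.0 with 10 mM ketone and 4% v/v isopropanol.
6. Run free cells alongside at the same biomass and ketone concentration, so that loading is not mistaken for an effect of entrapment.
7. Measure conversion at 2, 4, 8 and 24 hours, and determine enantiomeric excess.

If zinc leads with acceptable selectivity, he should load the basket with newly made zinc beads. The recipe is unoptimized and rests on little replication, so he should follow the time course again in the reactor.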